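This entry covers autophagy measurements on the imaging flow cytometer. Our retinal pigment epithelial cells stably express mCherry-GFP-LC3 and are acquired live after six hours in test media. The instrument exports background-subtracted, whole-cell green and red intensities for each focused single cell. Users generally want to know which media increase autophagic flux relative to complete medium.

1. Expose cells expressing mCherry-GFP without LC3 to every medium, because fluorescence also shifts nonspecifically.
2. Keep the colours separate. Red can decline nearly as much as green by six hours, so their ratio can erase real flux.
3. For each line and colour, compute F = test median / complete-medium median, which removes baseline brightness.
4. Report 1 − F(LC3)/F(control) for both colours. Green loss reflects autolysosome formation through quenching, while red loss reflects degradation.
5. Check both channels in a starvation time course with and without bafilomycin A1, because experience elsewhere is mixed.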